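A parasitologist would naturally assume that worms living under a deer's skin can be surveyed from its hide. However, skinning sorts them: Onchocerca jakutensis nodules follow the hide, while O. flexuosa mostly remains over the back muscles. Mixed infections then look single. Any collection method that sorts its targets can misreport their proportions.

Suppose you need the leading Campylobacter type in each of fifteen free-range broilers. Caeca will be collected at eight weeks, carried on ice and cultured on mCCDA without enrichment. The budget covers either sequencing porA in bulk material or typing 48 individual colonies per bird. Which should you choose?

Picking divides a plate much as skinning divides a deer, with discrete colonies examined and everything else abandoned. Types probably differ in how readily they form such colonies, so the wrong one can appear to lead.

Choose bulk sequencing. Even 48 identical picks neither demonstrate dominance nor set a limit on other types, because co-dominant types often grow on the same plate unpicked. The plate is itself a step removed from the gut, so examine the original contents too.

1. Mix the contents, freeze one portion and plate another.
2. Take any isolates required, then harvest all growth, including confluent patches.
3. Extract DNA from both, bead beating the frozen portion, and dilute tenfold to start.
4. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, include blanks, and sequence deeply.
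5. At equal read depth, report abundance from the contents and culturability from the harvest.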